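Dear student,

When is a second opinion worth having? Antibody mapping of a protein's binding sites on DNA can miss those near transcription starts, possibly because other machinery is in the way. A second antibody map tends to have the same gaps, so directly regulated genes get confidently labelled indirect.

Or take a neural network taught to estimate dye proportions from sums of pure-dye signals. It can pass every test built from such sums and still misjudge real mixtures, probably by trusting spectral details that they don't reproduce. In both cases, the confirmation inherits the original weakness. Now to your plan.

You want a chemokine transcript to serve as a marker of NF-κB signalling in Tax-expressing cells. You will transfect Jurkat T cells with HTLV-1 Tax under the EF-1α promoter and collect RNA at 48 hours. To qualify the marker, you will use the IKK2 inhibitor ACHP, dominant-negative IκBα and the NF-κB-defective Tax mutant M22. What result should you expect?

Your three tests all disable one pathway, so any unintended consequence of disabling it will be common to them. The maps assumed accessible sites, and the network's tests assumed perfect addition. Yours assume a constant amount of Tax.

As it happens, NF-κB activity can keep Tax protein stable in T cells. All three treatments can therefore deplete it, even with EF-1α driving expression and its mRNA barely changed. You may well see the chemokine fall three times over, and adopt a marker that really follows Tax through another pathway.

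Laboratories differ on this effect, so find out whether your cells show it. Blot for Tax within the linear range, using the cultures and harvest that supply your RNA. If it drops, transfect decreasing amounts of wild-type plasmid into uninhibited cells, holding total DNA constant, and plot induction against measured Tax. Accept the marker as NF-κB-dependent only if blocked samples fall well below that curve, at Tax levels that would otherwise give clear induction.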